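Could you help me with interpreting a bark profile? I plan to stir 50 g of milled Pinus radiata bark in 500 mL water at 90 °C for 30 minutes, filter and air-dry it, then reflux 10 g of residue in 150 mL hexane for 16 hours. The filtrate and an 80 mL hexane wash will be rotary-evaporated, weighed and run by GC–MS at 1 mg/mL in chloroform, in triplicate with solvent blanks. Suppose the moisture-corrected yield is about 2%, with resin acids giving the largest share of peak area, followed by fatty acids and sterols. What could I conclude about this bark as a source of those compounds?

The first thing I'd consider is whether the hot water takes away what you later want to measure. A 2% yield corresponds to about 1 g of lipophilic material in 50 g of bark. Bark makes the water mildly acidic, so resin and fatty acids stay largely un-ionised and poorly soluble, and sterols are less soluble still. Even a generous rough allowance of 100 mg/L, including dispersed droplets, removes only 50 mg, or 5%. Some volatile terpenes will escape, but half an hour at 90 °C should hydrolyse little fat or wax and is unlikely to reorder the classes.

Heat and air also act on the resin acids during drying and the long reflux. Levopimaric and related acids can isomerise towards abietic acid, while oxidation favours dehydroabietic acid and oxygenated products. This can appreciably change the individual peaks, but most products are still resin acids, so the class total is much less affected.

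Then there is the GC itself. Without derivatisation, free acids tail and adsorb in the inlet and column, while heavy esters contribute to the weight but may never elute. Adsorption tends to understate the acids, so it is unlikely to have created their lead, although it does mean that area percentages aren't mass percentages. Your blanks cover contaminants from the hexane and chloroform.

You could reasonably conclude that this bark, after hot-water extraction, is a modest source of lipophilic material, about 20 g per kilogram of dry residue, with resin acids leading the GC-detectable fraction, followed by fatty acids and sterols. That is a sensible profile for pine bark and supports recovering them after a water extraction. To quote the yield on original bark, correct for the mass lost to the water. To quote grams of each class, silylate an aliquot and calibrate with an internal standard and representative compounds.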